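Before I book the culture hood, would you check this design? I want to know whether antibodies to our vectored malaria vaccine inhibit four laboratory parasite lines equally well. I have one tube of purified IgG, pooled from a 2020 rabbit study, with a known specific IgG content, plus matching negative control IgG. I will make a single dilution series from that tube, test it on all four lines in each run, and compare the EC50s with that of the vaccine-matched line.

Each curve in this experiment arises from the same antibody mixture meeting a different parasite line. The rabbits and the years in storage contribute identically to all four, and the specific IgG conversion cancels when you take a ratio.

Stored material causes trouble when it represents one vaccine and newly immunized animals represent another. Potency per microgram can differ two- to threefold between rabbit cohorts given an identical vectored malaria vaccine, even after reanalysis, though the evidence is slight and the reason unknown. That kind of comparison needs groups immunized together. You are using one tube throughout, so there is no second cohort to differ from.

Balance the lines across plates and include the negative control IgG for each. Interpolate each line's EC50, recording a lower bound if inhibition never reaches 50%. Divide by the vaccine-matched line's value from the same run, and summarize the ratios across runs with confidence intervals. Those intervals will describe this pool, rather than variation among rabbits.

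You need no new immunizations, so book the hood and proceed as designed.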